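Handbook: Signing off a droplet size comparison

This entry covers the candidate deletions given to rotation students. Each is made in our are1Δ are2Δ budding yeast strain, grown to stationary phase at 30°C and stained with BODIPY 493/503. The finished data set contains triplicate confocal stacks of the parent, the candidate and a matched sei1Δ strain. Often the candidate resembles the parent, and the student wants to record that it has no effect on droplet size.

1. Check which lipid the strain stores. Defects can hide at 30°C in cells making only steryl esters, whose scant droplets call for growth at 37°C. This strain retains Dga1 and Lro1 and stores triacylglycerol, so that concern does not apply.
2. Use the existing 30°C images, because seipin defects are already strong in this background and warming does not enlarge its droplets.
3. Compare counts and full size distributions, since averages can conceal extremes. If sei1Δ stands apart and the candidate matches the parent, record no detectable effect on triacylglycerol droplets.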